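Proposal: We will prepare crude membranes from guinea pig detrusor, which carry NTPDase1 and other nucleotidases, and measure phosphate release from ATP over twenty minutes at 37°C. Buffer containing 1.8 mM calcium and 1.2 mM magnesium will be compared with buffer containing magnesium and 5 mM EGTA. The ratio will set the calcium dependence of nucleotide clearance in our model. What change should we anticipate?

Review: The readout adds together successive reactions carried out by an assortment of proteins. Where the components respond in opposite directions, their sum can rise, fall or stay level, and it describes none of them. Both ATP and ADP hydrolysis yield phosphate, so a gain in the former could offset a loss in the latter. The model might then treat calcium as unimportant and badly underestimate how long ADP persists.

I would not predict modest slowing from NTPDase1 alone. Among soluble enzymes released by mouse bladder lamina propria, this buffer change can increase ATP hydrolysis while shutting down ADP hydrolysis, leaving ADP to accumulate. The explanation is uncertain and other laboratories' findings are inconsistent. For membranes from another species, it is grounds for a check only.

Please measure the two steps individually. Wash membranes identically into each buffer, start parallel reactions with 2 µM etheno-ATP or etheno-ADP, and resolve the products by fluorescence HPLC over an hour, with enzyme-free controls. If either step changes, add calcium back, since EGTA also binds trace metals. Give each step its own measured calcium dependence in the model.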